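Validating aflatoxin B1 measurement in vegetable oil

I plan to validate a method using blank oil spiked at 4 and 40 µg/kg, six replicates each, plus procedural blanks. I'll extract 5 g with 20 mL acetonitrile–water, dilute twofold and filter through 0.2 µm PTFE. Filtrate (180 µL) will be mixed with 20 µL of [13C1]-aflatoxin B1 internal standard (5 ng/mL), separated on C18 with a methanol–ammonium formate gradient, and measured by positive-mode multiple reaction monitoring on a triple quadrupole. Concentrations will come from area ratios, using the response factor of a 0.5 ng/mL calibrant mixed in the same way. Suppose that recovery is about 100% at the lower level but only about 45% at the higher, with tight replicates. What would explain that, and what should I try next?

Tight replicates with low recovery only at the higher level point to a systematic, concentration-dependent effect. These trace amounts should not saturate the extraction solvent, and a few ng/mL is unlikely to saturate the detector. The internal standard, however, is only one mass unit heavier than the analyte. Aflatoxin B1 has 17 carbons, so its natural M+1 isotopologue is roughly 18% as abundant as the main form. It co-elutes with the standard and contributes to the same transition, by an amount that depends somewhat on the fragment monitored.

At full recovery, the low spike gives 0.45 ng/mL in the vial, alongside 0.5 ng/mL of internal standard. The analyte adds roughly 0.08 to the standard's signal, making 0.58. Your calibrant has the same composition, so the error cancels and recovery reads 100%. The high spike gives 4.5 ng/mL and adds roughly 0.81, making 1.31. Apparent recovery is then 0.58/1.31, or about 44%, closely matching your figure.

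To confirm this, inject a high unlabelled standard without internal standard and look for a peak in the labelled channel. In the existing runs, the internal-standard area should also be a little over twice as large at the high level.

The likely explanation is therefore natural isotope overlap inflating the internal-standard signal, with no real loss of aflatoxin. Switch to [13C17]-aflatoxin B1, which is 17 mass units heavier, and repeat the validation with a multipoint calibration covering both levels.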